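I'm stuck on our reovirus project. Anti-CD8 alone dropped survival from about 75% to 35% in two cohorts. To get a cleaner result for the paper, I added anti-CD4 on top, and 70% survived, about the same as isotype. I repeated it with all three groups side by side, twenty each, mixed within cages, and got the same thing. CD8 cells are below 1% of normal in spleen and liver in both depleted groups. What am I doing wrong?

Probably nothing. A rescue that repeats with mixed cages is likely real. T cells also cause damage and restrain each other, so losing one subset can be worse than losing both. Many models show no such reversal, so check the cause in yours. My best bet is that CD4 cells drive lethal immunopathology when CD8 cells are absent. Alternatively, anti-CD4 removes Tregs, freeing other antiviral defenses.

1. Run isotype, anti-CD8, both antibodies and anti-CD4 alone, confirming CD4 depletion with a noncompeting clone such as RM4-4 for GK1.5.
2. Collect tissue titers, histology and ALT just before deaths usually begin. Less damage despite equal or higher titers in the double group favors immunopathology. Lower titers favor released suppression, which you could test by depleting Tregs selectively.
3. For causal evidence, transfer CD4 cells into infected T cell deficient mice.

Check survivors for slow weight recovery and persistent virus at about three weeks. Keep the double group in the paper, as it may be your best finding.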